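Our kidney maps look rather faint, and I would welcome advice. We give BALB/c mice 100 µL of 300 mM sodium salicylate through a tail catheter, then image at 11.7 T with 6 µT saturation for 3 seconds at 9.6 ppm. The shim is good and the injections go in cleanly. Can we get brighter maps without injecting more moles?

Try freshly dissolved aspirin DL-lysine, 98 mg/mL, in the same volume, after checking that roughly 240 mg/kg of aspirin is tolerated. It needs hydrolysis to become visible, but esterases work so quickly that delivery seems to matter more. Sodium salicylate's head start therefore buys little: expect the precursor to climb faster and reach about triple the contrast. Scan for 60–70 minutes and measure the increase over baseline in 1 − saturated/reference signal. Either compound crests at 30–40 minutes. Keep a sodium salicylate group, since the benefit is not yet well replicated.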